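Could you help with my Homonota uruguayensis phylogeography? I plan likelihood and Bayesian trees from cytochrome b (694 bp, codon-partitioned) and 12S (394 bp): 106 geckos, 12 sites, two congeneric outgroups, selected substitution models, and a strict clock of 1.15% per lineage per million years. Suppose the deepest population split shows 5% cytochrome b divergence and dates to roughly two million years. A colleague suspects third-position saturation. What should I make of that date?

Your sequences record only whether bases differ today, so a site that changed twice can show one difference or none. Your colleague's concern therefore depends on how crowded the changes are. Five percent of 694 bp is about 35 differences. If roughly 30 fall among the 231 third positions, about 13% of those sites differ. Allowing for repeat hits and a strong transition bias raises that to roughly 14–16%, or somewhat more with uneven rates among sites. That is a modest correction, and your codon-partitioned models already make it.

For the split to be twice as old through saturation alone, about half of all substitutions would have to be hidden. You would then expect third-position transitions to be levelling off, with the deepest ingroup comparisons approaching those to the outgroups. That usually happens at much greater divergence. The outgroup branches may carry more repeat hits, but you are fixing a rate and not calibrating on their age, so they should have little effect on this node.

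The rate itself matters more. At 1.15% per lineage, pairs diverge by 2.3% per million years, and 5% gives about 2.2 million years. Your date thus agrees with cytochrome b alone, with no sign that the slower 12S has pulled it far off. That agreement does not test the rate, though: illustrative values of 0.8% and 1.5% would give about 3.1 and 1.7 million years.

I would keep the third positions and report roughly two million years, in the early Pleistocene, with its credible interval and the assumed rate stated. Saturation is unlikely to change that reading. Describe it as the age of the mitochondrial split, which can somewhat predate the separation of the populations.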